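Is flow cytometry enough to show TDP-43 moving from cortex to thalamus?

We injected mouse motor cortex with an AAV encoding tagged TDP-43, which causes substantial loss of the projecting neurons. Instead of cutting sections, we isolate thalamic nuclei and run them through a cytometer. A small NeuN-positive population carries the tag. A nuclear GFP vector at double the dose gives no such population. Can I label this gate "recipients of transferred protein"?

Add a group given nuclear GFP vector together with the damaging TDP-43 dose before you name that gate. Degenerating cortical terminals may release AAV into the thalamus, where neurons would then express the tagged protein themselves. That could explain your whole population. Doubling the GFP dose only tested whether healthy axons retain vector.

Keep capsid, promoter and collection time identical, and equalize total particles between the GFP-only and mixed groups. Include a TDP-43 dose that spares the pathway, and verify neuron survival and terminal integrity histologically.

If green thalamic nuclei appear only when the projection degenerates, treat the spread as nonspecific. If the tag appears alone despite degeneration and sensitive GFP detection, protein transfer becomes more credible.

Vector release rests on indirect evidence, and leaked GFP could also be taken up. Your sorter helps here: collect the positive nuclei and assay vector genomes, then check transgene RNA in sections. Avoid bulk thalamus, which includes cortical axons. For now, call the gate "tag-positive after cortical degeneration."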